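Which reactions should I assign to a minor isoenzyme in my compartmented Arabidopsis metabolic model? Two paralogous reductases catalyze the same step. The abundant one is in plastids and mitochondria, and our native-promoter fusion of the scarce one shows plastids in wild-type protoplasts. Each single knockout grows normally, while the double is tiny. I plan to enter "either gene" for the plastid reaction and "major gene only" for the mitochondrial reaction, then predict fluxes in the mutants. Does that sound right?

Leave the mitochondrial rule provisional. It forces that flux to zero in the major gene's knockout, yet your images come from cells that still contain the major enzyme. A scarce protein can be invisible in one of its compartments while an abundant, redundant paralog is present, and raising the imaging sensitivity may not expose it. Your healthy single mutants give you reason to check.

The deciding experiment is to put your native-promoter fusion into protoplasts from a verified major-gene knockout and from wild type on the same day. After about 24 hours, score mitochondrial marker overlap in single sections at matched settings, taking thresholds from dye-only cells of each genotype. Use the tagged major enzyme as a positive control, and test a strong-promoter fusion of the minor enzyme in wild type too.

If both tests reveal mitochondria, allow either gene for that reaction, without inferring wild-type capacity from the images. Overexpression signal alone might be mistargeting. The evidence for this effect is narrow and its mechanism is unknown, so look for support in organelle proteomics. Meanwhile, run the model with both rules.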